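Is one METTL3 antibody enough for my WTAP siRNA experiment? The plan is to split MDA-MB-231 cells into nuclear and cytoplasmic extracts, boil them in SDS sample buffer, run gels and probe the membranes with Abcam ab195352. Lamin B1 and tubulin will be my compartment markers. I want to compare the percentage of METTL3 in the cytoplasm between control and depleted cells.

**Accepted answer:** It is, and you already have a suitable one. Where ab195352 lets people down is immunofluorescence of cultured cells, in which it shows the nuclear protein but hardly any of the cytoplasmic protein. You're separating the compartments first and probing denatured extracts on a membrane. In that format it detects both pools.

Keep track of how much of each extract goes into its lane, and use exposures within the linear range. If you load equal cell equivalents, the cytoplasmic percentage is 100 × C/(C + N), where C and N are the background-subtracted cytoplasmic and nuclear bands on the same membrane. If you load different proportions, first divide each band by the proportion of its extract that you loaded. Equal micrograms usually don't represent equal numbers of cells.

As with any fractionation, lamin B1 should stay in the nuclear lanes and tubulin in the cytoplasmic ones, and a WTAP blot should confirm depletion. Probe with ab195352 as you intended, and compare the percentages across independent preparations.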